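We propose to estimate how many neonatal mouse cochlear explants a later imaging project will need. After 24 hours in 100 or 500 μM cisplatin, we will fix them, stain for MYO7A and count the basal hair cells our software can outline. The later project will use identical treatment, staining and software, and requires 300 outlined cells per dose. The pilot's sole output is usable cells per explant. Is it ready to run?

One might worry that the pilot's staining won't represent the project's, but the protocols are identical.

You are also counting injured cells through a label they may lose. Similarly, receptor-binding probes can miss impaired T cells in tumors, probably because their receptors are too few or weak. A day at 500 μM does leave intact hair cells almost without detectable MYO7A, probably by inhibiting protein synthesis, so a survival estimate would require phalloidin and nuclear morphology.

That misleads only if unstained cells are interpreted as dead. For your question, a dim cell and a missing cell are equally unusable, and the count measures exactly the yield you need. Run it as written, and divide 300 by the yield at each dose. A yield near zero would correctly show that the dose is impractical for that project.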